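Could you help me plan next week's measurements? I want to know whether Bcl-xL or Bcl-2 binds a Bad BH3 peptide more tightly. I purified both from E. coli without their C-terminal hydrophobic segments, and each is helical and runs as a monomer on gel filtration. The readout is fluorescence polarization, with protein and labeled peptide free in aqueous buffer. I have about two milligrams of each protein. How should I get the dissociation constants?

Use the proteins you have. Removing the tail is a concern when the activity takes place at a membrane. For example, purified Bcl-xL appears to lose IP3R1 inhibition without its anchor, while Bcl-2 keeps it. Such work calls for full-length protein, a verified tail and a liposome activity check, however good the folding looks. Your peptide binds a groove in the soluble domain, and both partners are free in buffer, so these constructs suit the question.

1. Measure protein concentrations by absorbance at 280 nm.
2. Hold the peptide near 1 nM, or as low as gives a reliable signal.
3. Add twofold dilutions of each protein, from 1 µM to below 0.1 nM, in triplicate. Include buffer blanks and wells with peptide alone.
4. Read after 30 minutes and again later to confirm equilibrium.
5. Convert to anisotropy and fit a single-site model, using the quadratic form if the peptide concentration approaches the dissociation constant.

Repeat on separate days, and report the constants with the residue boundaries of each construct.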